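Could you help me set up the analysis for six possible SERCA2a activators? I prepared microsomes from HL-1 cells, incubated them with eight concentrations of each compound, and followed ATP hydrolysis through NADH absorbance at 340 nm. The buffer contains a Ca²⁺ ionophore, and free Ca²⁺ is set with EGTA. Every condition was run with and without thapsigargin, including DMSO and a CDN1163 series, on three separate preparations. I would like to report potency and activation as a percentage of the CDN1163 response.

Your proposed scale is suitable. CDN1163 becomes a doubtful standard when the readout is a caffeine transient in intact HL-1 cells. There, a 2 h exposure can greatly delay removal of cytosolic Ca²⁺, possibly through the Na⁺/Ca²⁺ exchanger, which enlarges the area and perhaps the peak. You are measuring ATP turnover in microsomes at buffered Ca²⁺, so extrusion from a cell plays no part in your signal. Use the ordinary analysis.

1. Fit a straight line to the steady portion of each absorbance trace, leaving out any initial lag or late NADH depletion.
2. Divide the magnitude of the slope by 6,220 M⁻¹ cm⁻¹ and by the path length in centimetres. One NADH is consumed per ATP hydrolysed, so multiplying by the reaction volume and dividing by protein mass gives specific activity.
3. Subtract the matching thapsigargin rate from each condition. Call this SERCA-dependent rate v.
4. Check that CDN1163 raises v above DMSO in each preparation. Choose one concentration at the top of its response as the reference throughout.
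5. Calculate relative activation as 100 × (compound v − DMSO v) / (CDN1163 v − DMSO v), using control means from the same plate. DMSO then scores 0% and the reference scores 100%.
6. Plot activation against log concentration and fit a sigmoidal curve for each preparation. Quote an EC₅₀ only where there is a plateau, and describe any curve that turns downward separately.
7. Summarize the maxima and log EC₅₀ values across your three preparations, showing their spread, and rank the compounds.

In the figure legend, state the free Ca²⁺ concentration and the CDN1163 concentration that defines 100%. Label the values as microsomal potencies, since both potency and rank order may change in living cells.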